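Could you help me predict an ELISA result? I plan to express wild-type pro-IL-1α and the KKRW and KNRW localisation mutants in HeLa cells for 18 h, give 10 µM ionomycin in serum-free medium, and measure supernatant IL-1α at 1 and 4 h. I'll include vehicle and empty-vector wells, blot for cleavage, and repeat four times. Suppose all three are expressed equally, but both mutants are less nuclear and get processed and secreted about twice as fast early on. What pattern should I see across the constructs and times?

It helps to start with what the ELISA was built for. These kits are usually calibrated on soluble, mature recombinant IL-1α, and assume that your samples present the same epitopes. Your mutations sit in the pro-domain, so cleavage gives the same mature protein from all three constructs, and the antibodies should read it equally. Uncleaved precursor may be read with a different efficiency, but that would distort the comparison only if it made up a large and unequal share of the signal. With ionomycin driving calpain, I'd expect mature protein to contribute most, and running supernatants on your cleavage blot will show this.

Reading supernatant as secretion also assumes that the cells aren't simply spilling their contents at different rates. Ionomycin at 10 µM without serum is harsh, and I'd expect appreciable death by 4 h. To create a twofold difference by itself, however, it would have to make roughly twice as many mutant-expressing cells leak, or considerably fewer to cancel one. You have the same cell line, equal expression and the same calcium insult, with only small changes to a localisation signal, so that is unlikely. Shared membrane damage is part of how IL-1α gets out, and would mainly bring the late values together. An LDH reading on the same supernatants would document it.

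I'd therefore expect KKRW and KNRW to be similar to each other and above wild type at 1 h, by up to about twofold. All three should be higher at 4 h, because the medium accumulates protein, with the mutants probably still ahead but by a smaller ratio as their precursor runs down. Wild type could catch up if release nears completion. Vehicle wells should be low and empty-vector wells near background, and the blot should show earlier cleavage of both mutants.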